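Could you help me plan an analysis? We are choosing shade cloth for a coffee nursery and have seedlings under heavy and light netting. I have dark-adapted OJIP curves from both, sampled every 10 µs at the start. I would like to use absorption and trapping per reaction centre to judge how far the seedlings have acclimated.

Most people would compare the exported fluxes directly. However, shade can increase excitation sharing between photosystems, lowering those estimates enough to reverse your ranking.

For each seedling, take fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), then calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Multiply its fluxes by its own 1 + C, and test both versions. This model has little validation, so check any changed ranking against chlorophyll content and CO₂ gain per absorbed photon.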